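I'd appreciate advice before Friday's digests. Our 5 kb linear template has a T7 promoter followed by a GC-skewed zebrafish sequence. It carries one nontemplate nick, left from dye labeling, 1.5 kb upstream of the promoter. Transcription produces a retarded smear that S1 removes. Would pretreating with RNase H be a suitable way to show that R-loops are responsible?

Yes, it would. That control can mislead when an R-loop starts at a nontemplate nick, because the freed strand may fold and leave an S1-sensitive template gap after RNA removal. Your nick lies far upstream, outside the transcribed region, so the displaced strand stays anchored at both ends and should reanneal.

Treat transcribed DNA with RNase H or buffer, then add S1 at a dose that barely cuts your untranscribed, labeled template. Include lanes without S1. If R-loops are responsible, RNase H should collapse the smear and erase the transcription-dependent sensitivity.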